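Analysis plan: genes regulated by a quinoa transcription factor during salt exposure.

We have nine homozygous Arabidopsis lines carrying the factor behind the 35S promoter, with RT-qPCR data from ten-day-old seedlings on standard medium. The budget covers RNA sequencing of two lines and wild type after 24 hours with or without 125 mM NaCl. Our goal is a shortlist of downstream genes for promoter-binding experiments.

The shortlist depends on the factor being expressed in the salt-treated samples. Our existing data cannot establish that, because stress can alter both 35S activity and RNA stability. A line that loses the transcript could resemble wild type and conceal real targets. We will therefore select lines by their expression on salt.

1. We will give all nine lines and wild type the salt and mock treatments, using at least three independent pools per condition. Age, dose and duration will match the sequencing experiment.
2. After confirming that the reference genes are stable on salt, we will calculate ΔCt = Ct(transgene) − mean Ct(references).
3. We will calculate each line's retention as 2^−(ΔCt on salt − ΔCt in mock). Values near one indicate stable expression, and any decline will be judged against variation among pools.
4. We will rank lines by ΔCt on salt, lowest first, and sequence the top two if expression holds. Retention will be reported with all results.

A decline in a single line suggests an insertion effect, and we will replace that line. A decline across independent lines implicates the construct and would make an absent response inconclusive. In that event, we will postpone sequencing and test an unrelated reporter with the same promoter and terminator. If its transcript stays stable, we will search our transcript for complementarity to stress-induced Arabidopsis microRNAs, including those with no known link to this gene family. We will disrupt candidate sites with synonymous changes and make new lines.

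Any recoded lines will be grown beside native lines and wild type under both treatments. We will check that the transcript persists and whether candidate targets and tolerance follow its level.

Evidence for such losses is narrow, and their frequency is unknown, so we will recode only after measuring one. Restored expression would not prove microRNA cleavage, since recoding and new insertion sites can have other effects.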